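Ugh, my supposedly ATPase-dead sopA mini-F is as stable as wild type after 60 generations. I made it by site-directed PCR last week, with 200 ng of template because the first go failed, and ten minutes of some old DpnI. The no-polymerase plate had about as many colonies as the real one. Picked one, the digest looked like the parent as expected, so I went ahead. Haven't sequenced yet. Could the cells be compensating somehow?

You've almost certainly picked the wild-type parent, so there's no need to invoke compensation. Equal colony numbers without polymerase mean most came from template that survived DpnI, and your digest can't distinguish parent from point mutant. Send that clone for sequencing and remake it meanwhile:

- Use 10 to 20 ng of template, then digest with 10 to 20 units of fresh DpnI for one to two hours at 37 °C.
- Check for product on a gel, since the PCR may have failed both times. If there's none, try back-to-back primers with an annealing gradient, then phosphorylate and ligate. For a large mini-F, mutating a short sopA fragment and assembling it into cut backbone is often easier.
- Proceed when the real plate has at least ten times the control's colonies. Sequence three or four clones, ideally the whole plasmid.

Keep the new mutant under selection until the assay starts, and include a sop deletion to show that you can detect loss. Expect a real ATPase-dead allele to be unstable, possibly more so than the deletion. If your current clone does turn out to be mutant, check the backbone for a second origin or ccdAB, either of which could mask a partition defect.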